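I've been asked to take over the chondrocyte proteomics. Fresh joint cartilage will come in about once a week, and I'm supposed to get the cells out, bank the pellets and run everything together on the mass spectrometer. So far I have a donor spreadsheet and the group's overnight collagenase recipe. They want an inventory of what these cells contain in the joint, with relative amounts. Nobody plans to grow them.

A proteome records what cells were doing when their activity stopped. With this recipe, that would be after a night of responding to warm enzyme solution, enough to shift several percent of the proteins, some enormously.

Could I digest faster and add cycloheximide? That blocks synthesis, but signaling and breakdown carry on, so I'd lose short-lived proteins. Since viability is irrelevant, I should stop the cells while they're still in the cartilage.

I'll put freshly cut fragments into 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Only then come 0.1% pronase for an hour and 0.1% type I collagenase overnight, at 37°C. The cells will still come out, and around 7,000 proteins should remain measurable by LC-MS/MS.

For the first few donors, I'll also fix half the material after digestion instead. If fixing first doesn't give much lower HMOX1 and MMP3, I'll suspect a delay or overly thick pieces. I'll call the inventory approximately native, because agreement with an undigested proteome hasn't been established.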